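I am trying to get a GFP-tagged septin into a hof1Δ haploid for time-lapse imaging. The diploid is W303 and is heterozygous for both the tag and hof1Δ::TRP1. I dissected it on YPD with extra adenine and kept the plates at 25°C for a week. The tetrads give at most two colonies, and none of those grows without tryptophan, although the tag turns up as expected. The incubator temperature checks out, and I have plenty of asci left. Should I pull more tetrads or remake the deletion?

The telling detail is that these are W303 spores on YPD. In this background, hof1Δ spores die on rich medium at 25°C, and extra adenine does not save them. Most can grow at the same temperature on synthetic glucose medium. Your missing Trp+ class is just what a correct deletion would produce, so keep the diploid and use the remaining asci as follows.

1. Make synthetic complete agar with 6.7 g yeast nitrogen base containing ammonium sulfate, 20 g glucose and 20 g agar per litre. Add complete supplements, making sure that adenine, histidine, leucine, tryptophan and uracil are present. You want the wild-type sisters to grow for comparison.
2. Digest as before, and lay the spores out directly on this agar.
3. Hold the plates at 25°C or just under, because the mutant spores fail at 30°C even on this medium. Budget four to seven days, but let growth decide. The mutants will be the smaller colonies.
4. Score TRP1 on synthetic plates lacking tryptophan, then divide the Trp+ count by the Trp− count. The answer should be close to one. If it is much lower, share one batch of tetrads between rich and synthetic plates, each at 25°C and somewhere cooler, and continue with whichever gives the best ratio.
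5. Keep all patches, crosses and liquid cultures on synthetic medium at 25°C. Watch especially for the habitual YPD overnight, since rich medium makes even established mutants very sick.
6. Promptly freeze several independent GFP-positive mutants of typical small size. An exceptionally healthy one may have adapted or picked up a suppressor.

When you reach the microscope, remember that conditions which help the cells can also conceal defects. Septin splitting can look normal in hof1Δ cells in synthetic medium, so examine a sample shifted to rich medium before concluding that it is unaffected.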